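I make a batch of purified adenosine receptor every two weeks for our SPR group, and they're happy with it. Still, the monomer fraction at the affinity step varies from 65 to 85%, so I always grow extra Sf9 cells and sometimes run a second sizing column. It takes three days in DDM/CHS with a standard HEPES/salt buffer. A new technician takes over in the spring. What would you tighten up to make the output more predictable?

The prep works, so I'd keep the chemistry and standardize the handling, starting with the cells, the likeliest source of variation.

1. Use titered, low-passage virus at a fixed MOI, infect at about 2 million cells/mL, and harvest around 48 hours at consistent viability.
2. Fix the detergent-to-membrane ratio, for example 1% DDM/0.2% CHS at 5 mg/mL membrane protein for two hours at 4 °C. Make detergent stocks identically each time.
3. Set hold times and resin loading, since concentrated eluate aggregates while waiting.

Log these against monomer percentage, and purify one frozen membrane batch twice. Matching results point to the cultures as the variable. If you purify without ligand, theophylline may help, but agree on its washout with the SPR group.

Have the technician shadow one prep, then run one from your written protocol using proven membranes.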